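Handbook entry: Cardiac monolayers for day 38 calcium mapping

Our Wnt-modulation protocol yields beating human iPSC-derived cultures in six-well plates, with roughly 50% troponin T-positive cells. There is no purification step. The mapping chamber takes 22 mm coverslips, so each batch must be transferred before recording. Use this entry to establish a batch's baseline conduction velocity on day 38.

1. Replate on day 15, after coordinated beating begins. Days 12-18 are acceptable. Waiting longer to limit non-myocyte overgrowth can backfire, because cells lifted after roughly day 20 tend to form poorly coupled clumps.
2. Use TrypLE for about 5 minutes at 37°C to keep dissociation gentle. Seed onto Matrigel in RPMI/B27 with 10 µM Y-27632 to support survival.
3. Keep the cells on that coverslip through day 38. Conduction needs about a week to return, so always allow at least 10 days.
4. Use one transfer day for all batches, since timing can alter conduction. Save undissociated wells as same-age references for velocity and maximum capture rate.
5. Require 1:1 capture and intact wavefronts at 60 and 100 bpm, because slow pacing can hide defects.
6. Look for connected branches on amplitude maps, since normal staining cannot prove continuity.

The age limit comes from one laboratory. Check each new line by transferring on days 14, 18 and 24 and mapping everything on day 38.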